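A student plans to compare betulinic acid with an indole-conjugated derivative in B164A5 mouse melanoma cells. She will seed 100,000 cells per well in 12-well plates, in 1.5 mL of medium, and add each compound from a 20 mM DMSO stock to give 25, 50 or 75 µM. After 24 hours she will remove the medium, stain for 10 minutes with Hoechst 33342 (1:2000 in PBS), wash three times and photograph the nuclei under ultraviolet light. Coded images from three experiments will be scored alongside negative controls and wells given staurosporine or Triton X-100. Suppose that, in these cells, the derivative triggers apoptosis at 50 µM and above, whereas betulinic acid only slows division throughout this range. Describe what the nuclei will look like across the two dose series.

Let's start with what Hoechst shows us. It binds DNA, so healthy nuclei look oval and evenly blue, while apoptotic chromatin packs into small, very bright masses. Slower division mainly changes how many nuclei we see.

Could the solvent create apoptotic nuclei by itself? Diluting a 20 mM stock to 25, 50 and 75 µM gives us 0.125, 0.25 and 0.375% DMSO. Appreciable killing within a day generally takes around 1% or more, so we are comfortably below that. Both series also receive the same solvent at each dose, so it couldn't explain a difference between them.

Could we wash away the evidence? Dying cells loosen, and removing the medium and washing three times will lose some. To hide apoptosis, though, we would have to lose nearly all of them. Cells enter apoptosis at different times, and chromatin condenses while many are still attached, so we should underestimate its frequency but still see it.

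With betulinic acid, we therefore expect normally shaped, evenly stained nuclei at all three doses, probably fewer per field and with fewer mitotic figures than in the negative controls. With the derivative, nuclei should look largely normal at 25 µM. At 50 and 75 µM, we should see shrunken, bright nuclei, crescents of condensed chromatin and clusters of fragments among the survivors, probably with sparser fields at 75 µM. These will resemble the staurosporine wells, whereas any nuclei left after Triton should lack that ordered fragmentation.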